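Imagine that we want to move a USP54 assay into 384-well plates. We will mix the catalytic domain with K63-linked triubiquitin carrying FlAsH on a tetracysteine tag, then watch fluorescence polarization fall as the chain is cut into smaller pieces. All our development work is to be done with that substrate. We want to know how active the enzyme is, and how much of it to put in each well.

A fluorescence trace reports only on the molecules that carry the label. It speaks for ordinary ubiquitin chains only if the enzyme treats the two alike. And here we have a problem, because FlAsH labeling makes K63 triubiquitin a poorer substrate for this domain. You could keep adding protein until the curve looked beautiful, and you would walk away underrating your enzyme.

So leave the plate reader for an afternoon. Take three tubes of the same buffer, with native chains in one, tagged but undyed chains in the next, and FlAsH chains in the last. Use 3 µM chains and 300 nM enzyme throughout. Sample over time and stain with Coomassie, which lets you see all three.

If the dyed chains linger, move to TAMRA–maleimide, coupled to a single cysteine at the C terminus of the proximal ubiquitin. USP54 can cut that substrate, but whether yours beats the FlAsH version is for the gel to tell you, so purify it and repeat the exercise. We will set the dose per well once our fluorescent chains track the native ones.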